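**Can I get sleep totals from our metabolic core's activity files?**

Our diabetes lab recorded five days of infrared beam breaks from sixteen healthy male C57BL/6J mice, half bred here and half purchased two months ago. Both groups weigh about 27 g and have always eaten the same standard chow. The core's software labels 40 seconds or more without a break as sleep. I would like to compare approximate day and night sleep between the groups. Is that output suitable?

**Best answer**

Yes, it is suitable. The time to worry is when one group is obese or has recently switched diets. Beam scoring can then miss a real increase in sleep, nearby cutoffs do not repair it, and you need EEG/EMG. Your groups are equally lean and their food has never changed, so that concern does not apply. For healthy animals like yours, expect roughly 90% agreement with EEG.

Drop the acclimation period and any stretches with sensor faults, using the same criteria for everyone. Keep the 40-second setting and add up the qualifying intervals separately for lights-on and lights-off. Average over the complete days, giving one daytime and one nighttime value per mouse.

Then fit a model with source, phase and their interaction, including mouse as a random effect because each animal contributes two values. Show the individual points and give confidence intervals for the group differences. In the write-up, call the measure inactivity-estimated sleep and state the threshold. That is adequate for the approximate comparison you want.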